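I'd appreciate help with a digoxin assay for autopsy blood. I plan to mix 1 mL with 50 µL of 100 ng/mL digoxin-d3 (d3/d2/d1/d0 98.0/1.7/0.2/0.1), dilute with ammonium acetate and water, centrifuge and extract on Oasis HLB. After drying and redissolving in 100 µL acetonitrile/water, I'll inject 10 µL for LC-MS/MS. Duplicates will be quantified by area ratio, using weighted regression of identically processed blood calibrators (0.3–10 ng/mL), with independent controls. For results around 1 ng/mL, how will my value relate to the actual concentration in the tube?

Your value should closely match the actual concentration in the tube. A sample containing 1 ng/mL should read about 1 ng/mL, with ordinary analytical scatter of roughly 10% and no meaningful bias from the internal standard.

The unlabelled digoxin in that standard is worth a quick calculation, since it is indistinguishable from the drug in the blood. You add 50 µL of 100 ng/mL, or 5 ng, to each 1 mL sample. At 0.1% d0, that contributes 0.005 ng/mL, which is 0.5% of a 1 ng/mL result and under 2% of your lowest calibrator. The d1 and d2 forms are heavier and fall essentially outside the analyte's precursor window at unit resolution. To add even 0.1 ng/mL of signal, the standard would need about twenty times as much d0 as it has.

Even that small contribution is calibrated out. Every calibrator receives the same 5 ng, so the extra signal becomes part of the fitted intercept and is removed when you calculate the unknowns. A blank containing internal standard might show a trace peak, but at about one sixtieth of the lowest calibrator it would not be reported as positive.

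Losses during preparation are handled in much the same way. The d3 standard goes in before dilution, centrifugation and extraction, so once mixed with the blood it is lost in the same proportion as digoxin. It also elutes at almost the same time and experiences nearly the same ion suppression, which keeps the area ratio steady across variable autopsy specimens. The tenfold concentration step applies equally to the blood calibrators and needs no correction.

Finally, 1 ng/mL is over three times your lowest calibrator, and weighting keeps the high standards from dominating the fit there. With duplicates agreeing and controls passing, report the calculated concentration as it stands.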